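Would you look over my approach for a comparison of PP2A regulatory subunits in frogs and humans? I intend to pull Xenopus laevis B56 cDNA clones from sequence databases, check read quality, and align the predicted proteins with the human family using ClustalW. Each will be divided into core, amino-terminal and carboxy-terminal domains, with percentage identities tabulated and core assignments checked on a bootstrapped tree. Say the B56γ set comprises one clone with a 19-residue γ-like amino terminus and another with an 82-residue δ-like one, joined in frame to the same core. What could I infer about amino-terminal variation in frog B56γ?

Let's draw the two clones as one core with two different front ends, a 19-residue γ-like segment and an 82-residue δ-like segment. The tree tells us which subfamily the core belongs to, so if it groups firmly with human B56γ, we have a γ protein in both cases, whatever its amino terminus resembles.

We should ask whether the longer clone could be a library chimera, with part of a δ transcript stuck onto a γ transcript. Random ligation would have to join two members of the same small family, in the right orientation, in frame and at the domain boundary, which is very unlikely. Template switching between related transcripts could preserve the frame, but it is uncommon and favours long stretches of near identity. We would then expect the front segment to match frog B56δ almost exactly at the nucleotide level, rather than merely resemble δ. Against that, we have an ordinary biological explanation: γ and δ are close paralogues, so a γ gene can readily retain an ancestral δ-like first exon alongside a shorter alternative.

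We might also wonder whether these are the two duplicated gene copies in X. laevis. Those usually differ at scattered positions throughout, so an identical core with wholly different front ends fits alternative exon use better.

We can reasonably infer that frog B56γ has at least two amino-terminal forms, a short γ-like one and a longer mixed δ/γ one, most likely arising through alternative first exons or splicing. Mapping both ends to the genome and finding independent reads across the junction would confirm the structure cheaply. The clones alone do not tell us the forms' relative abundance or whether they differ in function.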